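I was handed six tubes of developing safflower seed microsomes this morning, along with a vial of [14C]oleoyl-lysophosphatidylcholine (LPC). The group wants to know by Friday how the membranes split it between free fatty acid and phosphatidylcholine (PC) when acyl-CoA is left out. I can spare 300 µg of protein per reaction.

My dose could decide the answer, since flooding the membranes can favour fatty acid over PC. I will first quantify their own LPC by TLC and gas chromatography, then add that much or slightly less. I expect around 14 nmol/mg, or roughly 4 nmol per reaction. The tipping point is unknown, so I will also try half, twice and five times the pool. Labelled diacylglycerol goes into the PC total as its probable product. Before calculating amounts, I must multiply the stock specific activity by added/(added + endogenous) LPC.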